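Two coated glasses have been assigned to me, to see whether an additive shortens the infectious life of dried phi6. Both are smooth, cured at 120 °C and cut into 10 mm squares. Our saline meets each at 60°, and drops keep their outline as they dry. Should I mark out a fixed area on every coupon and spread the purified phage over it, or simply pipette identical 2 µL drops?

Letting each surface set the size of its own deposit can spoil a comparison, because the same amount on less area is a heavier local load. Virus dried densely stays detectable longer, so a coating that beads liquid can seem protective beside one that spreads it.

That requires different footprints, however. Here the volume and contact angle are the same, which gives about 5 mm² on both, and neither spot retracts. There is no density difference for me to mistake for the additive's action, and marking and spreading would only add handling.

I'll pipette identical drops from one stock. On these coatings, that already delivers equal infectious units per wetted area, with 5 × 10⁴ units per drop giving about 10⁴ units/mm² on each.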